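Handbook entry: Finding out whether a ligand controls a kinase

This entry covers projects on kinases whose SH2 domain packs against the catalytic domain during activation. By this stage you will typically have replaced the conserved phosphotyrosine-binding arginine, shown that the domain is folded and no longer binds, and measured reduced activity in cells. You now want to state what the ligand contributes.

The mutated domain has two jobs, binding ligand and supporting the active kinase, and one substitution can affect both without unfolding it. Evidence for this is narrow, so check each mutant.

1. Identify contact residues in the active conformation, because autoinhibition may involve different ones.
2. Acquire assigned ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and mutant domains under matched conditions. Omit ligand so that differences come from the mutation alone.
3. Score every residue using Δδ = √[ΔδH² + (0.14 × ΔδN)²], because overall appearance shows only folding. Select lost peaks and shifts about two standard deviations above the quiet majority.
4. Plot these on the structure, because their location decides the interpretation. Pocket-only changes support selective loss of binding. Interface changes make the mutant suspect, although charge effects alone can move peaks.
5. For a suspect mutant, try other substitutions or add ligand to purified wild-type enzyme, since you need independent evidence that binding matters.
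6. Assay an interface mutant with normal ligand affinity, because this tests the contact's own contribution.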